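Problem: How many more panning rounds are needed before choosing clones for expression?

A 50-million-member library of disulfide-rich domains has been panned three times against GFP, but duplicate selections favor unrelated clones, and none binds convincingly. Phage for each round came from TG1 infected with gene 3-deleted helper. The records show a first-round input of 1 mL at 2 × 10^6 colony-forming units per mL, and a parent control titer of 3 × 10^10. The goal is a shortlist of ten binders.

Further rounds cannot recover clones that never entered the selection. Copies per clone equal titer × volume / library size, which here is 0.04, so at least 96% of the library was missing. Restart from the original plasmid pool and change how it is packaged.

Superinfected F-positive cultures can produce very little library phage despite good parent yields, perhaps because harmful variants reinfect producers. The cause is unsettled, but a mixed parent and library culture yielding far below its parent share reveals suppression.

1. Prepare electrocompetent F-negative DH5alpha harboring the kanamycin-resistant, gene 3-deleted helper genome.
2. Introduce the unselected pool, obtaining 150 million transformants for approximately 95% retention if clones are evenly represented.
3. Let the cells recover, then culture overnight in non-baffled flasks at 32°C under 50 µg/mL ampicillin and 70 µg/mL kanamycin.
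4. Titer on TG1. At 10^10 units per mL, pan 2.5 mL of buffered, blocked supernatant to supply 500 copies per clone.
5. Infect TG1 with each eluate, extract plasmid and repackage it in the helper-carrying strain.

Verify display, then shortlist clones that enrich reproducibly and bind GFP individually.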